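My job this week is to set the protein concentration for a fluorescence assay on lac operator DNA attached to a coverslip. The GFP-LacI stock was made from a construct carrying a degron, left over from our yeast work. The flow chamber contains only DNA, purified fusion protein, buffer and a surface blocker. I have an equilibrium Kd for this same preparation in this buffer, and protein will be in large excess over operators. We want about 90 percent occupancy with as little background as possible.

Most people would put the Kd into the ordinary binding equation and solve for concentration, and here that is right.

The degron did make me pause. In a living cell, degradation can remove LacI from DNA, adding a second exit so that the apparent Kd becomes (koff + kdeg)/kon. There I would use stable protein and a weak promoter, because matching free concentration would not guarantee matching occupancy.

But a degron is only a signal, and my chamber has no degradation machinery to act on it. The degradation rate constant is effectively zero, leaving the usual koff/kon. Any direct effect of the tag on binding is already included in the Kd, which was measured on this preparation.

So I will use occupancy = C/(C + Kd). For 90 percent, the free concentration C must be nine times Kd. With protein in large excess, I can take the added concentration as the free one. I will dilute the existing stock to that level, allow binding to reach equilibrium and start imaging.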